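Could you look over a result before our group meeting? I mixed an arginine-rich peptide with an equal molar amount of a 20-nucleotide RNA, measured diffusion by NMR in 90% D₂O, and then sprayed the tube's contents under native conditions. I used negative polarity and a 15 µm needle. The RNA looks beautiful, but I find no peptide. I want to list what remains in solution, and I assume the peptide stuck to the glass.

Before blaming the glass, repeat the preparation in H₂O with identical concentrations, tubes and needle size. D₂O itself can wipe out peptide anion peaks, probably by spreading them across sodium adducts, yet barely affect RNA.

Acquire both polarities for each solvent without retuning, and replicate. If the peptide returns in H₂O, and its loss in D₂O is mainly in negative mode, suspect the solvent. This control matters because few mixtures have been characterised.

For partial recovery from your existing sample, try a 1 µm needle, ammonium acetate or in-source activation.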